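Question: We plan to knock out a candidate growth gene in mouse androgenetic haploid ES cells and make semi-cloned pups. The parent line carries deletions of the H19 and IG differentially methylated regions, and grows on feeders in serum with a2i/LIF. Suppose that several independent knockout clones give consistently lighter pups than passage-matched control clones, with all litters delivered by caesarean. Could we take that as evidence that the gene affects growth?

Best answer: Long culture in a medium suited to derivation can change inherited marks, and so mimic a mutant phenotype. Ordinary androgenetic lines left in serum plus a2i gradually lose methylation at those two regions, probably through serum exposure, and can give undersized pups. Such lines need serum only for the outgrowth and first passage or two, followed by serum-free N2B27, with a2i/LIF throughout.

That explanation requires the regions to be present, and yours are deleted. No clone can have lost more methylation there than another. You need no medium change or bisulfite assay to protect them. Compare weights as usual, allowing for litter size, and treat agreement among independent clones as evidence that the gene affects growth.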